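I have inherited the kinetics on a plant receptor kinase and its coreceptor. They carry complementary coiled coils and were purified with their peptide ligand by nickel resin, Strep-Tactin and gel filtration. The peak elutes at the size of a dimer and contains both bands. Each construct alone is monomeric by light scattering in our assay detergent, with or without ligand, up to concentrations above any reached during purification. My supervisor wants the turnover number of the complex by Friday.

Can I assign the rate of this pool to the heterodimer? That becomes a problem when one subunit forms a stable homodimer that competes with a weak partnership, as EGF-bound EGFR does with HER2. Dimers of similar size can then run together, and a gel shows both bands regardless.

Here, each construct stays monomeric on its own. That holds with ligand, in the right detergent and across the concentrations we use. There is no competing homodimer, so a dimer-sized peak that has passed both affinity steps is the heterodimer. I can run the ordinary assay.

1. I will pool the center of the peak and measure protein by absorbance against a matched buffer blank, using the summed extinction coefficients to obtain the molar concentration of complex.

2. I will keep ligand saturating and hold detergent, magnesium, pH and temperature constant.

3. I will run a pilot time course to find a window in which product rises linearly and less than about a tenth of the substrate is consumed. Doubling the enzyme should double the slope.

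4. I will include blanks without enzyme and without peptide substrate, since my ADP readout also detects background ATP hydrolysis. An ADP standard curve will convert signal to concentration.

5. At saturating ATP, I will measure initial rates at about eight substrate concentrations spanning the Km, each in triplicate.

6. I will fit v = Vmax × [S]/(Km + [S]) and divide Vmax by the concentration of complex to get kcat.

7. I will repeat the measurement with an independent preparation and report the spread.

Friday's figure can be labeled as heterodimer turnover. The legend will say that it describes the tethered complex in detergent and assumes that all the complexes are active.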